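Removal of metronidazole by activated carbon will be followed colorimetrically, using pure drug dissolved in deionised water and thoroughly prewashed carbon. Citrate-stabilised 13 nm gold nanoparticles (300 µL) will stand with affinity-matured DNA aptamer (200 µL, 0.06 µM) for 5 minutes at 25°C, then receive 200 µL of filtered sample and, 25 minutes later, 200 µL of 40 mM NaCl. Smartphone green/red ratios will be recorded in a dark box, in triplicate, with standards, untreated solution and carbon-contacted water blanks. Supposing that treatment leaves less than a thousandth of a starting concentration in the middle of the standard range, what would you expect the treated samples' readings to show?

If I imagine getting a wrong answer despite good controls, I need something present only when drug and carbon have met. A related antibiotic such as ornidazole could bind the aptamer or disturb the gold, but pure metronidazole in deionised water offers no source of one. Carbon might convert some drug into a cross-reacting product, which the water blank would miss. However, a sizeable fraction would have to react and return to solution, whereas ordinary carbon under mild conditions mainly adsorbs it.

I also wonder about leached salts aggregating the gold, or carbon fines taking up aptamer. Prewashing and filtration should keep both small, and the carbon-contacted blank would reveal them.

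That leaves the concentration itself. A thousandth of a mid-range standard should be far below what phone colorimetry can distinguish from zero, so the aptamer should keep protecting the particles when salt arrives.

I expect the treated samples to stay red, with green/red ratios indistinguishable from the carbon-contacted and zero-drug blanks. Untreated solution should turn more purple and give its mid-curve ratio. I'd report the residue as below the detection limit, with removal exceeding the percentage that limit supports, since these readings alone can't demonstrate 99.9%.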